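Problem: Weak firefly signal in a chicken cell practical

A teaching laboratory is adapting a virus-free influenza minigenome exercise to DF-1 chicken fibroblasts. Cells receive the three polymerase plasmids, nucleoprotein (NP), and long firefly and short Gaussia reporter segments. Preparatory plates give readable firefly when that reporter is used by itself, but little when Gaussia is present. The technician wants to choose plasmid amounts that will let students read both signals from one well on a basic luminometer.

Begin by increasing polymerase and NP in proportion, and choose the class recipe by its raw firefly signal. Increasing only polymerase can reduce light output, most severely from the long reporter, while making the normalised ratio look better. Finding that NP has no effect at baseline does not show that it will suffice with more polymerase.

1. Make four mixes: the current recipe, more NP, more polymerase, and more of both. Bring them to the same DNA mass with empty vector.
2. Test each with firefly only, Gaussia only and the pair, in replicate. If possible, include a control expressed independently of the viral polymerase, such as constitutive beta-galactosidase.
3. Express every raw signal as a multiple of the same signal under the current recipe.
4. For each mix, calculate R = (paired firefly / paired Gaussia) / (solo firefly / solo Gaussia). Values under one show competition in favour of Gaussia.
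5. Wherever R increases, look at all four readings. A loss of solo firefly can raise R without giving students any more light. Select a recipe only if paired firefly itself goes up.
6. Compare firefly with background, particularly in the polymerase-only mix. R is unreliable near that floor.
7. Decide on repeats from parallel baseline wells, replicate agreement and the independent control. Dim polymerase-only wells may be a real response. Gaussia cannot report transfection quality, since it competes and responds to the mix.
8. Write the expected readings for the class from replicated pilots. A fold gain in R does not give the fold gain in light.

The evidence for this behaviour comes from one human cell system, and NP shortage is only a proposed cause. Chicken cells, different untranslated regions or other starting proportions may behave differently. Competition may also be slight if viral proteins are already plentiful. The four-mix pilot will show what applies to your cells.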